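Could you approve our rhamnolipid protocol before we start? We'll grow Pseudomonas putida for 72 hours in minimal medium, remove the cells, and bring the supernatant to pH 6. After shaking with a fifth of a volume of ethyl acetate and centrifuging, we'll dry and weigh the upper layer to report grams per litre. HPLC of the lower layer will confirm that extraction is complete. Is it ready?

Not quite, because your quality check looks at one place the product could remain, and your measurement at another, with nothing covering the rest. Material discarded unmeasured can lower a total while every check passes. Brain imaging has a similar gap in logic: average head motion in the retained frames can look reassuring while saying nothing about how many frames each person lost.

In your tubes, the unexamined material is an interphase between water and solvent. Expect a moderate one at pH 6, probably made of proteins and peptides that hold rhamnolipid. Your HPLC could show more than 98% gone from the water while a third or more is missing from the solvent. You would report too low a titre and believe it validated.

Aim for pH 3.0, where this layer is slight in minimal medium. Don't go lower for safety, as it is heavy at pH 1, and bring any overshoot back with NaOH before adding solvent. Then extend your HPLC to the starting supernatant and the organic phase. Multiply each concentration by its measured volume, since some ethyl acetate dissolves in water, and report recovery as organic mass divided by starting mass.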